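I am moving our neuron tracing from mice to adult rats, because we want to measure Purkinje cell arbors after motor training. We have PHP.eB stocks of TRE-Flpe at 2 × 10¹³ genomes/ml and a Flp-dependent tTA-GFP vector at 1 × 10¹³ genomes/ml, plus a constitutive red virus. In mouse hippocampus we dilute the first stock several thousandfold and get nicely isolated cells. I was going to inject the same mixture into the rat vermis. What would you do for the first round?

Test much more driver first. GFP appears only when leaky Flpe recombines the tTA-GFP amplifier and starts feedback, and this depends on cell type. Mouse Purkinje cells need a driver:amplifier ratio near 1:30, roughly 30–300 times more driver than hippocampus. Your mixture could infect well yet label almost nothing. That figure rests on limited mouse work, so treat rats as untested and search widely.

1. Calculate the ratio as (driver titre × volume ÷ dilution factor) ÷ (amplifier titre × volume).

2. Mix 3 µl of undiluted amplifier, 1 µl of twofold-diluted red marker and 1 µl of driver diluted 2-, 20-, 200- or 2,000-fold. Your stocks give 1:3, 1:30, 1:300 and 1:3,000. Never thin the whole mixture, because activation falls nonlinearly with genomes per cell.

3. Inject about 250 nl, with replicates, and examine native fluorescence at three weeks.

4. Count green cells among red Purkinje cells. Strong red with little green calls for more driver. Weak red suggests poor delivery or a need for another serotype.

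Choose the ratio giving separable arbors just outside the injection centre.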